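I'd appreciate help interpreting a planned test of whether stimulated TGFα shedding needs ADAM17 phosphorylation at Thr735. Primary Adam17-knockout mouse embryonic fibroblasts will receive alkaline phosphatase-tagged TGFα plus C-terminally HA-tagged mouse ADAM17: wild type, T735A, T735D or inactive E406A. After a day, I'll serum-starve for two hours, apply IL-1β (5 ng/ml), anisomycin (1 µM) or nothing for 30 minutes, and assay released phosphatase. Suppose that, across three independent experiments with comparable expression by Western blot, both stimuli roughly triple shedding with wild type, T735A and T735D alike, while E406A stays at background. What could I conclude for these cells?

The knockout background and the E406A result together show that the stimulated release depends on the catalytic activity of the ADAM17 you supplied. Wild type shows that both stimuli work. The decisive construct is T735A, because alanine cannot be phosphorylated: if that phosphorylation were required, this mutant would lose the response. It keeps the full threefold rise, at comparable expression, in three experiments. T735D agrees, since the phosphomimetic still responds to stimulation, although aspartate is an imperfect substitute for phosphothreonine.

Could the HA tag, being on the same cytoplasmic tail, hide a difference? If it blocked an essential signal through Thr735, tagged wild type would respond poorly, yet it triples shedding. To conceal a requirement, the tag would have to replace the phosphate's function in T735A while leaving the enzyme dependent on stimulation. That is implausible for a nine-residue epitope roughly 90 residues away at the end of a flexible tail, and it is present on all four constructs. Rapid ADAM17 activation also works largely through its transmembrane region and its iRhom partners, so a response independent of this residue makes mechanistic sense. The tag does not change the interpretation.

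You could conclude that, in these fibroblasts, TGFα shedding stimulated by 30 minutes of IL-1β or anisomycin requires catalytically active ADAM17 but does not require its phosphorylation at Thr735.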